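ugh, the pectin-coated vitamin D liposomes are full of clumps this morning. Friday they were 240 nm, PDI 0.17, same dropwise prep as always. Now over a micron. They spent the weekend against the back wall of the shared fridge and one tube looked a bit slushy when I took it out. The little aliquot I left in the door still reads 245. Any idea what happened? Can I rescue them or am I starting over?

They almost certainly froze. The back wall of a fridge can drop below zero, and the slushy tube alongside a healthy door aliquot is about as clear as the evidence gets. Growing ice crowds vesicles and salts into the remaining liquid, where the pectin bridges particles and the membranes fuse. Your prep is fine, but I'd plan on remaking this batch.

One rescue attempt is worth half an hour. Let a tube reach room temperature, invert it, pipette gently and remeasure. If it returns to about 240 nm with a PDI near 0.2, and holds overnight, the clumps were loose and it should do for preliminary work. Measure it well mixed and unfiltered, since settled clumps can leave a deceptively good supernatant. Check the other tubes individually too, as some may have escaped freezing.

If it stays large, start over. Sonication or extrusion might bring the size down, but both disturb the coating, so you would no longer have a comparable formulation. Vitamin D will mostly have stayed with the lipid, which means spinning or filtering out the clumps also removes part of your dose. Reassay anything you salvage, and use fresh material for release, stability or digestion studies. The door aliquot can cover a small experiment meanwhile.

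Keep the next batch in a closed box towards the front of a middle shelf, protected from light and with little headspace. A min/max thermometer with its probe in a tube of water will tell you whether that spot stays between 2 and 8 °C over a weekend. It's also worth checking whether someone turned the dial down.

If you ever want to freeze them deliberately, try 5 to 10% trehalose or sucrose on a small aliquot and check the size after thawing.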